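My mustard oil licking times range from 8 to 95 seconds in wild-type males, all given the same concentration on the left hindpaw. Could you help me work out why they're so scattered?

My best bet is that the dose reaching the nerve endings varies, even at a fixed concentration. Mustard oil licking is naturally noisy, but a twelvefold range is worth chasing unless it comes from just two outliers.

Delivery is the first suspect. If you inject, leakage or a deep placement changes the response considerably. Use a Hamilton syringe and 30-gauge needle, place a fixed 10 to 20 µL just under the plantar skin, look for a bleb and pause before withdrawing. If you paint it on, pipette a fixed volume onto the same area instead.

Next comes the solution. Mustard oil is volatile, separates from saline and degrades in water, so successive mice can get different doses. Make it fresh in mineral oil, or mix immediately before each draw if you need an aqueous vehicle, and keep small aliquots in tightly capped glass.

The third candidate is stress, which suppresses licking. Habituate for 30 to 60 minutes, keep restraint brief, use one handler and keep waiting mice away from the fumes. With males, check for fighting too. Scoring can compound this, because a mouse that guards or freezes looks insensitive when you only count licking.

The quickest way to separate these is to plot your existing scores by test order, day, cage and experimenter. A decline within sessions suggests the solution, jumps between days suggest preparation, and cage clustering suggests social stress. Differences between experimenters, or no pattern, point toward delivery. If you have videos, watch the three lowest and highest responders for freezing and have a colleague rescore them.

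Then run six to eight mice with those fixes, filming a fixed five minutes and noting delivery failures before you see the scores. A standard deviation around 30 to 40% of the mean is workable. If it stays well above that, pilot half and double your concentration, within your approved limits, and size your groups around the steadiest dose.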